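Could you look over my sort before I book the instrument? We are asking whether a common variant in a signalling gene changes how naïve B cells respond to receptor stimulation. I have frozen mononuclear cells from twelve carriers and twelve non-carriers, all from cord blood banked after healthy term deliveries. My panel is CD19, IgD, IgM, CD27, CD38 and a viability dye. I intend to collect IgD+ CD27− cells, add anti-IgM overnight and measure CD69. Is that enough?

Yes, your panel will do. The concern with this gate arises in donors who have built up B cell memory. Some memory cells fall among IgD+ CD27− events, and if one group has more of them, a difference in mixture can pass for a difference in signalling. Reanalysis with the sorting markers cannot reveal that, so with adult patients I would ask for receptor mutation counts from each donor.

Your cells come from healthy newborns, who have made almost no memory B cells. There is essentially no memory pool to leak into either group, so proceed as usual.

1. Thaw carriers and non-carriers together in balanced batches, with the genotypes concealed from the operator.
2. Stain with your existing panel. Include single-stain compensation controls and a fluorescence-minus-one control for CD27.
3. Gate live, single CD19+ cells and then IgD+ CD27− cells. Cord blood is rich in CD38-high transitional cells, so decide beforehand whether to include them and apply that rule throughout.
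4. Rerun a small aliquot to confirm that the instrument delivered the events you selected, and record yield and viability.
5. Plate equal numbers of live cells with and without anti-IgM, keeping the dose and incubation time constant.
6. Measure CD69 against each donor's unstimulated well. Compare genotypes with the donor as the unit of replication, allowing for batch.

I would leave out additional CD20, CD21 and CD24 gates. They are meant for demonstrated memory contamination, have been tested only computationally and would waste scarce cells.

If you later extend the project to adults, bear in mind that reports on this gate's purity are mixed, and the problem may not appear in every laboratory. Check it then by sequencing receptors from your own sorted fractions. For the present samples, go ahead and book the sorter.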